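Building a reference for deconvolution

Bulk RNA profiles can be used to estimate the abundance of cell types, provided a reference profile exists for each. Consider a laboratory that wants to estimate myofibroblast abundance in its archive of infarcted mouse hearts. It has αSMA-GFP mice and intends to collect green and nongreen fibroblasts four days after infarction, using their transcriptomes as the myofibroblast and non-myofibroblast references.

Each reference must contain the cells its label claims. This early, GFP usually indicates αSMA protein, but only about a fifth of cells with the protein are green, apparently because fluorescence trails it. If half the fibroblasts are myofibroblasts, they will make up nearly half of the supposed negative reference, distorting every abundance estimate.

Begin by co-staining GFP and intracellular αSMA in day 4 fibroblasts. Measure p, the fraction containing αSMA; s, the fraction of those showing GFP; and v, the fraction of green cells containing αSMA. Contamination of the negative reference is c = p(1 − s) / (1 − ps/v). Suggested limits for sorting on GFP are s and v above 90% and c below 10%.

If these fail, fix cells under RNA-preserving conditions and sort by αSMA antibody, removing green cells from the negative group. Alternatively, validate day 10, when agreement is typically high, accepting references that represent later biology. The timing rests on limited evidence from one line, and RNA recovery needs its own pilot. Check both fractions for αSMA protein and Acta2 RNA before sequencing.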